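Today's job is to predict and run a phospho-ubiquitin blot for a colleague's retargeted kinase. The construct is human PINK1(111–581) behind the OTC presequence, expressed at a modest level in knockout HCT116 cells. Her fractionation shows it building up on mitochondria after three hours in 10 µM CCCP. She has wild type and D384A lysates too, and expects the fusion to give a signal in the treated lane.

Reading accumulation as activity is the usual shortcut, and it can fail when a direct outer membrane anchor bypasses TOM or a truncation damages the helix beginning at Ile111. Here, though, the OTC presequence delivers the protein through TOM, and the whole helix is present. Her expectation is reasonable, so I will predict phospho-ubiquitin after CCCP and little in vehicle, and run the samples as planned. Labs have had mixed results with retargeted PINK1, and this blot, with her existing controls, will check the prediction in our cells.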